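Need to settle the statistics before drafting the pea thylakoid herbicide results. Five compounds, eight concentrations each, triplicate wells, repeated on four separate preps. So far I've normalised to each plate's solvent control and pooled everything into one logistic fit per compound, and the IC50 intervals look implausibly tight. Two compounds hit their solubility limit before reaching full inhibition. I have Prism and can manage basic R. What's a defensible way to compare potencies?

Fit each compound separately for each prep, then compare the log IC50 values with n = 4. Your intervals are too tight because the pooled fit treats 96 wells as independent, when the independent units are the four preps. Prism can do all of this.

1. Keep your solvent normalisation and average the triplicates, giving 20 curves of eight points each.
2. Fit a variable-slope logistic with the top fixed at 100%. Fix the bottom at the rate with saturating DCMU, if you have that control, or at zero if background is subtracted and full inhibition is plausible. Check the residuals.
3. For the two poorly soluble compounds, exclude concentrations above solubility. If the remaining points clearly cross 50%, use the constrained fit and state the assumed bottom. Otherwise, report the IC50 as greater than the highest soluble concentration, give the inhibition there, and leave that compound out of the ANOVA. If either levels off at partial inhibition while still soluble, free the bottom and report that plateau, using the concentration giving 50% of control for all comparisons.
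4. Average each compound's four log IC50 values and calculate the 95% interval as the mean ± 3.18 standard errors. Back-transform to report a geometric mean and interval.
5. Run a repeated-measures ANOVA on the log values, matched by prep, followed by Tukey's comparisons. Matching removes shared differences in prep sensitivity. Use Prism's mixed-effects option if a curve is missing through technical failure.
6. Back-transform the pairwise differences into potency ratios with intervals. An interval spanning 1 means the difference is unresolved, which doesn't establish equal potency.

A nonlinear mixed model in R's nlme is worthwhile if several individual curves are poorly defined, but otherwise adds little with four preps.

In the paper, plot all four IC50 values per compound and give the Hill slopes, since ratios depend on the inhibition level when slopes differ. State the chlorophyll concentration too, because tight-binding herbicides look weaker with more membrane present.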